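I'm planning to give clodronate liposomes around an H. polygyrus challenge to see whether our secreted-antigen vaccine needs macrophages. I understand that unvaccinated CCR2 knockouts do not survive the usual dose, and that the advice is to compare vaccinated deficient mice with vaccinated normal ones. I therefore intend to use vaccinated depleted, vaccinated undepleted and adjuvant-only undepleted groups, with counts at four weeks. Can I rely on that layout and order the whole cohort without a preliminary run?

No, you need a survival pilot. That layout works when the unvaccinated deficient group is the only vulnerable one, as with C57BL/6 CCR2 knockouts, which survive and clear luminal worms once vaccinated with secreted antigens in alum. With clodronate, about two-thirds of vaccinated, challenged mice can die with haemorrhage. This could reflect phagocyte loss or drug toxicity, and either way it threatens the group your question depends on.

Start with a few vaccinated and a few adjuvant-only depleted mice, using your intended larval dose and clodronate schedule. Co-house them with undepleted littermates, and add depleted mice that receive no larvae. Agree humane endpoints with your veterinary staff and monitor through day 14, with the closest checks on days 6–10.

Then look at where illness falls. If uninfected depleted mice are unwell, revisit the treatment. If undepleted mice are unwell, look at the larval dose or the colony. If bleeding appears only with infection and depletion together, those groups may be lost in the main experiment.

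Should the vaccinated depleted mice stay healthy, use your three groups, with the adjuvant controls confirming the challenge. Keep monitoring, because a handful of healthy mice excludes only heavy mortality. At necropsy, search the gut wall for live worms as well as counting those in the lumen.

Should they become ill, first try collecting them and their comparators before losses begin. Days 5–6 is the window for CCR2 knockouts, but take yours from the pilot. That gives you larval establishment rather than expulsion. To keep the four-week count, pilot a lower challenge in all groups and see whether the deaths stop.

In the paper, give survival beside each burden, since the few mice left in a depleted group may give a biased count. For now, order only the pilot animals.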